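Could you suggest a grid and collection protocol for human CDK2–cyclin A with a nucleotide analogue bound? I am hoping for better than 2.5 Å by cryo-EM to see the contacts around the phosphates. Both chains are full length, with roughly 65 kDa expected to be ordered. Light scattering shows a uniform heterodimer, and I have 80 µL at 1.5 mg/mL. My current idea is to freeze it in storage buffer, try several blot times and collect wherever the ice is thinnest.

Put a peptide additive into your very first freezing session. Small CDK–cyclin complexes can show extreme preferred orientation even when perfectly uniform in solution, and a blot series is unlikely to cure it. With views missing, your phosphates would blur along the dominant direction. Tilting leaves gaps and lengthens the path through the ice, while detergent often needs much more concentrated protein.

1. Get the additive in advance. You want the 21-residue cryo-EM peptide that resembles the N-terminus of cyclin B1 and carries five lysines. Substitutes of similar composition are unvalidated.
2. Bring the heterodimer to about 0.4 mg/mL using 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Working on ice, add the analogue, set aside a control portion, and make the remainder 200 µM in peptide.
4. Plasma-clean R1.2/1.3 holey gold grids. With the chamber at 5 °C and 100% humidity, load 4 µL, blot for 1–2 seconds and plunge.
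5. Acquire no fewer than 500 movies from each preparation, running 2D classification and 3D refinement live. Put the angular plots and directional resolutions side by side. Do not start the long run until a grid shows broad coverage and streak-free density, because more images of the same view cannot supply the missing ones.
6. Image that grid at 300 kV, about 0.5 Å per pixel, 70 electrons/Å² and 0.8–1.8 µm underfocus. Plan on a few tens of thousands of movies for a chance at around 2.3 Å.
7. Ask whether any unassigned density belongs to the additive, especially at the substrate site and cyclin docking groove.

Support for this peptide is limited, and the idea that it competes for the air–water interface is unproven, so let your control decide. If plain grids give adequate views, leave it out. If bias survives the peptide, consider deleting cyclin A's flexible amino-terminal region before turning to detergent or tilt.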